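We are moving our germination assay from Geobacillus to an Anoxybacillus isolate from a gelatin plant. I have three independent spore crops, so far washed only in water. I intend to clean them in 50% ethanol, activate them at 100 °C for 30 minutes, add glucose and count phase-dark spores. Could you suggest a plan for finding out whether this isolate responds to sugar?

Split the crops before treating them. In Geobacillus and Parageobacillus, ethanol and heat each activate spores, but ethanol followed by that heating leaves sugar-triggered germination at about 5% or less, even with washes between. The evidence is narrow and does not cover Anoxybacillus, so check your isolate directly.

Make four portions of each crop:

1. Leave one untreated.
2. Give one 50% ethanol for an hour at 25 °C, then four water washes.
3. Heat one at 100 °C for 30 minutes, then chill it on ice.
4. Give one the ethanol treatment, the washes and then the heat.

Incubate each in buffer at 55 °C, with and without 100 mM glucose. Examine 100–150 spores at zero and four hours, counting grey and dark ones as germinated.

If either single treatment gives a glucose response, adopt it alone. A failure confined to the untreated and doubly treated portions means your original plan would have mislabelled a responsive isolate. If nothing responds, plate on rich agar before assuming the crops are dead.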